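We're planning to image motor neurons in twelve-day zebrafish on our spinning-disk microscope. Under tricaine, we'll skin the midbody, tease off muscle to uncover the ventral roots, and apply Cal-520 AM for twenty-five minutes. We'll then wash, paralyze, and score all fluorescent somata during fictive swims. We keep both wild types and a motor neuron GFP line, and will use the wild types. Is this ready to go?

You're relying on a general-purpose dye to pick out one cell class, just after rearranging the tissue that governs its entry. Wherever selectivity comes from a restricted route, extra exposure can interrupt that route and create competing ones.

The likely route here is along motor axons from the muscle. Teasing could tear them and let dye into the cord, so you might score interneurons while overlooking disconnected motor neurons. The short bath could leave still more of them too faint to count.

I'd pilot a gentler version first. At four to six days, removing only skin and soaking intact muscle for an hour labels most local motor neurons, with little sensory labeling. That method uses Calcium Green-1 AM, so both your dye and your older fish need validation. Skin both sides, start at about 40 µM for a full hour in the dark, and wash thoroughly.

Test age by loading Rhod-2 AM in twelve-day GFP fish. If the method carries over, about 84% of GFP cells should contain dye and about 5% of dyed cells should lack GFP. Since Cal-520 is green, check its own distribution against a red motor neuron marker before collecting data.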